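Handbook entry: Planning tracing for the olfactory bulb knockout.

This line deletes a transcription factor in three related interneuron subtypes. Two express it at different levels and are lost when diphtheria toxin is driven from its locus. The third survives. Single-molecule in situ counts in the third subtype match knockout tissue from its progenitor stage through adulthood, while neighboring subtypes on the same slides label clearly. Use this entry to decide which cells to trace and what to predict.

1. Review the expression evidence before assigning groups. Survivors of ablation can be misclassified when they express a gene too weakly to die but strongly enough to need it. Deletion can then shift them in the same direction as their relatives. Here, a sensitive assay with working controls finds nothing at any stage, so treat the third subtype as negative.

2. Predict no direct effect in that subtype. It has no detectable product to lose, and no further expression work is needed.

3. Concentrate tracing on the two expressing subtypes. Measure soma area, arbor size and branching, because these are the cells in which deletion can act directly.

4. Trace the third subtype as the routine negative comparison. Match age and bulb region, and work blind to genotype, so that sampling does not create a difference.

5. Count cells and summarize by animal. Counts separate altered shape from selective loss, and cells from one mouse are not independent.

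6. If the third subtype does change, examine tissue processing and altered input from neighbors first, since both can affect nonexpressing cells.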